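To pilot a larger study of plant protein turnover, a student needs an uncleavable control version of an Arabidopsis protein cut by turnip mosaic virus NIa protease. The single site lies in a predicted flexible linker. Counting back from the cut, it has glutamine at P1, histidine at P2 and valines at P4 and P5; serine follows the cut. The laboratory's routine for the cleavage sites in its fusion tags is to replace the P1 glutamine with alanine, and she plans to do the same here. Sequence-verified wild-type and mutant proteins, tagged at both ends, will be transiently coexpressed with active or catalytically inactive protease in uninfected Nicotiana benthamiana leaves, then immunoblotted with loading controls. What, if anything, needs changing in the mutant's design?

The control must remain intact during prolonged exposure to active protease. Tags at both ends, inactive protease and loading controls should distinguish cleavage from poor expression or unrelated degradation. Substitutions in a flexible linker are also unlikely to disrupt a folded domain. The remaining issue is whether replacing glutamine with alanine actually removes recognition.

Turnip mosaic virus NIa prefers valine at P4, histidine at P2, glutamine at P1 and a small residue, such as serine or alanine, after the cut. The present sequence is Val-Val-X-His-Gln-Ser, where X is the unspecified P3 residue. The proposed mutant is Val-Val-X-His-Ala-Ser. In the original alignment, it loses an important contact but retains the favourable valine, histidine and serine, so cleavage should slow without necessarily stopping.

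The adjacent valines also permit a second alignment, one residue towards the amino terminus. The old P5 valine then occupies P4, histidine occupies P1, and the introduced alanine sits immediately after the cut. This site is imperfect, since histidine must stand in for glutamine and X for histidine. However, histidine can offer some similar hydrogen bonding, and the mutation replaces an unfavourable following residue with a preferred one. The routine substitution could thus weaken one site while improving an overlapping one. Its success in fusion tags with different surrounding sequences would not exclude this.

Whether weak cleavage matters depends on exposure. Transient coexpression supplies abundant protease for roughly two or three days. If, for illustration, the wild-type site were cut with a half-time of ten minutes, a site a hundred times poorer would still be half cut in about seventeen hours. That would compromise a turnover control. A cut displaced by one residue would also give fragments indistinguishable from the wild-type products on a blot.

Residual cleavage has not been measured, but both routes are credible, and removing them takes only a different primer pair. Changing the histidine removes the original P2 contact and the alternative P1, while changing both valines removes the P4 anchor in each alignment. Glycine replacements keep the linker's length and flexibility.

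The design should therefore change from the single alanine substitution to Gly-Gly-X-Gly-Gly-Ser, replacing both valines, the histidine and the glutamine. The planned comparison of active and inactive protease can then proceed unchanged.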